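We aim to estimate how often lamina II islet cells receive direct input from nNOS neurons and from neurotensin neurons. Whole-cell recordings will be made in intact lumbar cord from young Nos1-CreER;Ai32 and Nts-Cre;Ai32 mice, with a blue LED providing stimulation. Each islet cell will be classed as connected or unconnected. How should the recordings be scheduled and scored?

Nos1-CreER mice will receive tamoxifen at postnatal day 14 and be recorded at five weeks. One week after induction, their light responses are tiny and subthreshold, so earlier mapping could miss real connections.

Presynaptic firing will be verified in both lines, since labelling does not guarantee it, and Nts-Cre cells often fail at 2 Hz in intact cord under modest light. Using the mapping LED and preparation, we will count spikes over ten 5 ms pulses at each of 0.1, 2 and 10 Hz. We will then record photocurrent at −70 mV during 500 ms of light.

If currents are tiny and spikes absent, we will raise the intensity or retest later. Poor firing despite large currents may not improve with time. Failures confined to faster rates will rule out those rates.

Each islet cell will first receive ten 5 ms pulses at 0.1 Hz. A direct connection will require a short, consistent latency and confirmation in tetrodotoxin plus 4-aminopyridine. We will score a cell as lacking detectable input only after the relevant line has passed the firing test.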